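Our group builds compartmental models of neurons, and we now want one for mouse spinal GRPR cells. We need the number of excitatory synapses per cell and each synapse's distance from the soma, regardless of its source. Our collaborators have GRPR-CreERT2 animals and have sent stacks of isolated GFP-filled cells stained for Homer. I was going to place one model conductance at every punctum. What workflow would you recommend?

Ask your collaborators for new tissue with a genetic synaptic label. On GRPR neurons, many excitatory synapses show little or no detectable Homer, so your model would receive too few inputs. The stacks can look excellent because synapses on surrounding cells stain well, and Homer1 mRNA gives no warning. There is no established correction factor, and scaling up would not recover the missing positions anyway.

1. Combine AAV9-hSyn-flex-PSD95-tagRFP with AAV8-CAG-flex-GFP. Starting doses are 5 × 10⁹ and 2.6 × 10⁸ genome copies, respectively, per 300 nl. These can label densely, so pilot sparser labelling until individual trees are separable.
2. Infuse the lumbar cord at 30–40 nl/min, 400 µm lateral and 300 µm below the surface.
3. Administer tamoxifen after four to five days. Fix by perfusion with 4% formaldehyde roughly 18 days after injection.
4. Cut 60 µm sections and stain for GFP and glutamatergic boutons, keeping the red channel free. Include Homer in a few.
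5. Image entire trees at 63×/1.4 with 0.3–0.5 µm steps, preferably by Airyscan, following branches into adjacent sections.
6. Keep only cells expressing both vectors. A filled cell without red puncta probably never received the tag.
7. Reconstruct each cell and, with the bouton channel hidden, mark every tagRFP punctum in its spines and shafts. Export the totals and path distances, flagging truncated branches. Grid sampling cannot supply these totals.
8. Confirm that most spines contain a punctum and that puncta face glutamatergic boutons. Score the share lacking Homer to judge how incomplete the old stacks are.

Place your conductances at the tagRFP sites, but vary their number in a sensitivity analysis. The tag has not been shown to find every synapse, and PSD95 overexpression can change synapse size and number. Comparing spine density with your original GFP-only cells is a useful precaution.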